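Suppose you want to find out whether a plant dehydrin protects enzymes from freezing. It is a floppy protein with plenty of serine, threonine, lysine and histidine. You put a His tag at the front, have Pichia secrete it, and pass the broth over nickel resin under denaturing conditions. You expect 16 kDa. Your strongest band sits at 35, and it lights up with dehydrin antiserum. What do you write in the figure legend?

Most of you would write "full length, glycosylated," reasoning that fragments run low and that anything on the resin carries the tag. Both assumptions can fail.

Imagine that a yapsin protease clips this chain after one lysine. The tag leaves on a short peptide. The remainder is covered in O-linked mannose, which can slow it by more than the lost residues speed it up. So a shorter protein looks longer. And it can still come off your column, even if you loaded in guanidine. We suspect its own histidines, perhaps just three in alternating positions, though you would have to mutate them to be sure.

What should you do? Run an anti-His blot beside the antiserum blot, ideally with a second construct tagged at the back. If the band shows only the rear tag, suspect that the front is gone. Check the bottom of a stained gel for it. Above all, get Edman reads from the major bands, including that top one, to learn where they begin. Until you have accounted for both ends, your legend says "35 kDa apparent mass, dehydrin-reactive, possibly truncated."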